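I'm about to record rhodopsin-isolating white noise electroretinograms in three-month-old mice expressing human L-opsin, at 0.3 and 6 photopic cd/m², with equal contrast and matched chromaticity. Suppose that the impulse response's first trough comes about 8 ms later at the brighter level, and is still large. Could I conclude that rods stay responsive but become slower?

Best answer: Subtracting two latencies gives a delay only if both belong to the same component. "First trough" is merely a position, and when a waveform changes sign, a different component inherits it.

At 0.3 cd/m², that position belongs to the rod trough, near 32 ms. At around 2.5 to 10 cd/m², the trace can look like a cone response inverted at almost full size, with its main peak now pointing down near 40 ms. That would produce your delay without any rod slowing.

Some labs' results differ, so check your own traces before timing them. Record an L-opsin-isolating response at 6 cd/m², negate it, and overlay it on the rhodopsin response. Repeat both, and measure noise with a steady background. If they match, including a positive lobe near 15 ms, report that level separately as inverted, and assign it no rod amplitude or latency.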